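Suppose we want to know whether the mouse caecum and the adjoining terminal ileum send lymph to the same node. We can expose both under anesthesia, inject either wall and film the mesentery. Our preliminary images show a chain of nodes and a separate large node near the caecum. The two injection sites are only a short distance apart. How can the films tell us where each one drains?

Start with what the camera records. Color in a node comes from all the tissue the tracer has reached, provided that lymphatics there take it up.

If tracer spreads from ileum toward caecum, the film can combine both territories and suggest shared drainage. Such spreading is the weakness of Evans blue and Chicago blue at 2%. If uptake is negligible, even the true node stays pale. That happens with India ink and graphite, however neat the deposit.

We thus need little sideways movement together with fast lymphatic entry. Black Chinese calligraphy ink provides this combination, coloring the node within seconds. Carbon content cannot predict it, and possible explanations such as binder or particle size remain untested. Because only one brand of each ink underlies this qualitative ranking, begin with an ileal pilot using AMI ink as supplied. Require a tight deposit and a dark vessel and node within a minute.

The procedure follows. Start filming, advance a 29G needle flat with its bevel upward, and raise a subserosal pocket with 10 µl. Photograph at sixty seconds, using different mice for the two sites. Expect the ileum to mark the most distal small-intestinal node and the caecum its separate large node.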